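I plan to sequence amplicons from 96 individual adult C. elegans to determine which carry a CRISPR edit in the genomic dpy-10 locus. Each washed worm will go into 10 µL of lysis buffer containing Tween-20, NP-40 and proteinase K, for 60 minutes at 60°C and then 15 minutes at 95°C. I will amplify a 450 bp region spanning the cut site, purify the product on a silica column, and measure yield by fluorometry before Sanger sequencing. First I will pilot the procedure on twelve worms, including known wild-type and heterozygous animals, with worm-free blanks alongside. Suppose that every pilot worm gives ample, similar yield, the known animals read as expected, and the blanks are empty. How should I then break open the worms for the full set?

An adult's cuticle is the main barrier between its DNA and my primers, and an hour of warm proteinase K with detergent should breach it. The usual worry is that some worms will stay intact unless frozen first. But patchy lysis should have appeared as failed or weak reactions, and all twelve gave ample product. Similar yields don't prove equal DNA release, since PCR plateaus, but I only need enough template to represent both alleles. The correctly read heterozygotes indicate that I have it.

Proteinase K will also digest the polymerase if it survives into the PCR. The 95°C step is there to prevent that, and the yields say it is adequate. That heating damages some DNA too, though evidently not enough to matter for a 450 bp target.

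Tween-20 and NP-40 travel with the lysate, and detergents can disturb fluorescent dye readings or sequencing. Here they are diluted into the PCR and then washed away on the silica column. The blanks contained the same buffer and read empty, so it isn't masquerading as DNA, and readable traces show that the yield is real amplicon. Those blanks also argue against contaminated reagents.

The digest will release DNA from embryos inside each hermaphrodite as well. Self progeny carry their mother's alleles, so I expect them to preserve the overall picture, and the known animals gave no sign of trouble. Any gut bacteria that survived washing evidently didn't interfere either. Could the edit itself change lysis, given that dpy-10 encodes a cuticle collagen? The pilot may not cover homozygous mutants, but I see little reason for a defective cuticle to resist a broad protease better than a normal one, and both wild types and heterozygotes opened well enough.

Twelve successes can't promise 96, but an occasional failure would show up as missing product, so I wouldn't mistake it for a wild-type call. I'm confident enough to proceed exactly as piloted, with each washed worm in 10 µL of the same buffer for 60 minutes at 60°C, then 15 minutes at 95°C.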